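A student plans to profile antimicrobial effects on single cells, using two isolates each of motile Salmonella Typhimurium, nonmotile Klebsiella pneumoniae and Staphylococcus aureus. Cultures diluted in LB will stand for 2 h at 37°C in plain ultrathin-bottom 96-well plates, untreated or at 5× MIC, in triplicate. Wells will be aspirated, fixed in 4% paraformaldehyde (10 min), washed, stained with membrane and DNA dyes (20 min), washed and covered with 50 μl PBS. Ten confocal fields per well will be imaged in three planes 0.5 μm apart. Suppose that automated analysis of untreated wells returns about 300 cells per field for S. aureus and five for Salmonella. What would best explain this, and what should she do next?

Most likely, the Salmonella never attached firmly to the uncoated wells and were removed during aspiration and washing. She should fix cell retention before running the antimicrobial comparison.

These wells were untreated, and Salmonella grows well in LB at 37°C, so neither killing nor slow growth plausibly explains a 60-fold gap from similar inocula. S. aureus forms clusters that settle and stick readily, whereas swimming Salmonella largely stay suspended. Aspirating before fixation discards those cells, and a stack spanning only 1 μm records just what remains at the bottom. Five cells per field gives about 50 per well, a small sample that may favour unusually adhesive cells. Drugs that alter shape or motility could also change which cells remain.

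She should compare uncoated wells with coatings such as collagen and poly-L-lysine for all six isolates, since encapsulated Klebsiella may also attach poorly. Gently spinning the plates and adding fixative before aspiration should help too. For each species, she should choose conditions that retain plenty of separate cells, treated and untreated, without altering control morphology.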